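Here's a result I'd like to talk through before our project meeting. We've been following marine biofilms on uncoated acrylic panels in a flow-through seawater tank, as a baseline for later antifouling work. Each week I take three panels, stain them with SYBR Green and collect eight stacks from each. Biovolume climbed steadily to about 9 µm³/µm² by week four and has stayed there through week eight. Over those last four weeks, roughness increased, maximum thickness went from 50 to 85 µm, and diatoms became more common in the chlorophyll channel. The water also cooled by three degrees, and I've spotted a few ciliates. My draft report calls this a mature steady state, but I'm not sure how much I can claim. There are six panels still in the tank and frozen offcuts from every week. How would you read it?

I'd read it as a community that is still changing, and possibly still growing. Rising roughness, taller peaks and more diatoms argue against a steady state. Even at 50 to 85 µm, clusters may stain only on the outside, so biovolume can stay flat while cells accumulate. Before the meeting, check side views through the largest clusters from weeks four to eight. Dim interiors could reflect poor staining, signal loss or real cavities, so if you find them, treat biovolume as a lower bound.

You could write, "SYBR Green biovolume plateaued at about 9 µm³/µm² from weeks four to eight, while structure and composition continued to change." Grazing, sloughing and cooling could all contribute, but these data can't separate them.

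Next, measure chlorophyll a and bacterial 16S copies per area on the offcuts, allowing for chloroplast sequences. If these rise while clusters look hollow, base the trend on them and test longer or stronger staining. I'd sample three remaining panels at week ten and three at week twelve, treating panels as your replicates. For the antifouling trials, run uncoated controls alongside, because this baseline is shifting.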